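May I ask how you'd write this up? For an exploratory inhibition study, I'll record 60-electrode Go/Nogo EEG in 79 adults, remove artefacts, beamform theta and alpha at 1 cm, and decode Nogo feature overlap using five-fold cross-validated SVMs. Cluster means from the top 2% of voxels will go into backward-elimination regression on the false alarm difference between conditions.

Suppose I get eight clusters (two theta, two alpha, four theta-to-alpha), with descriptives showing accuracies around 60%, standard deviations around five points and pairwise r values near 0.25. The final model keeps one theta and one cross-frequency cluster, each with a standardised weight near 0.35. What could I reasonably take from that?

Your classifier responds to anything that separates the two sets of Nogo trials, so I'd first consider what differs besides overlap. False alarms bring motor activity and error-related theta, while dropping them leaves unequal classes, and either could tie accuracy to your outcome without any overlap coding. If imbalance dominated, though, all eight accuracies should rise and fall together, since they share the same trials. Correlations near 0.25 and two separately contributing clusters argue against that. They can't exclude a smaller contribution, so use correctly withheld trials in balanced classes and say so.

Picking the top 2% of voxels also flatters accuracy. With no information present, group means would sit near 50%, with a standard error of roughly 0.6 points, and selection from a group map might add one or two points, well short of ten. Selecting on decoding also doesn't itself select for a relationship with behaviour.

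Then there is backward elimination, which can readily retain a marginal predictor or two from eight null candidates. Your weights are stronger than that. With little collinearity and 79 people, each has a standard error of roughly 0.10, giving t near 3.5 and a nominal p around 0.001. Two such survivors would be unusual by chance, although their sizes are probably somewhat inflated.

I'd write it up as an exploratory finding that feature overlap was modestly decodable, and that decodability in one theta and one theta-to-alpha cluster each had a moderate, partly independent association with the false alarm difference. Together they account for roughly 30% of the variance in this sample, probably less in a new one. With positive weights, people whose conditions are more neurally distinguishable show a larger behavioural difference. Report the full eight-predictor model alongside the final one, and present these two clusters as candidates for confirmation, without claiming that they cause the errors or that the dropped clusters are irrelevant.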